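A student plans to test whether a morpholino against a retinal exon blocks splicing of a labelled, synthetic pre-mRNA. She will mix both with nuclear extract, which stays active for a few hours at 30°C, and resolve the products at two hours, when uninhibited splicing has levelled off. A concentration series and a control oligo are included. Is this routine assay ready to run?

Scoring an oligo once, and soon, invites the suspicion that a slow success will be called a failure. That error requires a response that can go on developing after the reading. Mature retinal organoids provide one, since their skipping can accumulate for weeks after a single dose, and an early harvest undervalues the oligo.

This reaction has no such future. The morpholino meets its target from the start, and splicing has run its course by the time the sample is taken. Waiting would reveal no late responders. The student should run the assay as written, comparing spliced product with the control at two hours.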